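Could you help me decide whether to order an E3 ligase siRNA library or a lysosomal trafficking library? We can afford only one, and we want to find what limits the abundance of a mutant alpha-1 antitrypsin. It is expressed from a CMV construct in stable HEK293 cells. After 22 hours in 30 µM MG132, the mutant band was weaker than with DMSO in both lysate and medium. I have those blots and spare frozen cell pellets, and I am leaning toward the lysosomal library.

Most people would cross off the proteasome because the protein failed to accumulate. That reasoning assumes that CMV kept synthesis steady. Long, high-dose MG132 can lower a transgene's mRNA despite a constitutive promoter, reducing protein severalfold inside and outside the cell. Your mutant could still be a proteasome substrate, so hold the order.

1. Start with the frozen pellets, because the transcript matters most. Extract RNA, treat it with DNase, and run qPCR with controls lacking reverse transcriptase, since construct DNA also amplifies. Check that reference genes are stable at equal RNA input. Calculate 2^(−ΔΔCt), where ΔCt is transgene Ct minus reference Ct, and ΔΔCt is treated ΔCt minus vehicle ΔCt.
2. Compare the mRNA and protein fold changes. If both fell, the existing blot supports neither purchase.
3. Pilot 1–10 µM for 2–8 hours against matched DMSO. Choose the mildest condition that accumulates polyubiquitin while preserving viability and transgene mRNA. Concentrate the medium if its signal is faint, and measure mRNA alongside every new blot.
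4. Quantify lysate, medium and insoluble pellet, because a mutant that aggregates can leave the soluble fraction without being destroyed.
5. Test an unrelated reporter in the same vector. If its mRNA also drops, suspect a promoter-level or global effect. Do not invoke NF-κB without examining IκBα and nuclear p65.
6. Run a short chase with vehicle, MG132 and the more selective inhibitor epoxomicin, counting protein in all three fractions.

If both inhibitors slow protein loss in viable cells, the E3 library is a reasonable purchase. If neither does despite clear proteasome inhibition, test lysosomal involvement directly before buying the other.

Evidence for the transcript drop is narrow, its mechanism is unresolved, and toxicity may contribute. MG132 even raises CMV expression in some cells, so these steps are precautions, and your own measurements should decide.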